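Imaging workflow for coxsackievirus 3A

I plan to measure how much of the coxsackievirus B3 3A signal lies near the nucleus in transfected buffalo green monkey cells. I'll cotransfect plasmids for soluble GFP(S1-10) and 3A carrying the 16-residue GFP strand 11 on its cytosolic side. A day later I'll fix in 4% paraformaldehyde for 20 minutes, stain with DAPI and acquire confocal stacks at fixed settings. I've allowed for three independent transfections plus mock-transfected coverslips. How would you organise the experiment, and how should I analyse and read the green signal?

It helps to follow a 3A molecule through your day. Some hours after transfection it is made and anchors in a membrane, leaving strand 11 in the cytosol. It meets GFP(S1-10), binds essentially irreversibly, and becomes fluorescent over tens of minutes to hours. By the next day much of the accumulated pool has had time to mature, so the youngest, dark molecules should barely affect your map.

Could either fragment glow while waiting for its partner? Strand 11 has no chromophore, and GFP(S1-10) lacks the completed barrel and the glutamate needed for efficient chromophore maturation. To bias your fraction, its diffuse background would have to add up to a sizeable share of the cell's green signal. It should instead sit near autofluorescence, so I wouldn't expect trouble.

Meanwhile, the cell is responding to 3A, which inhibits secretory traffic and can disperse the Golgi. Strong expressers may also round up, pushing everything towards the nucleus. That could inflate your measurement in those cells, but well-spread cells should be plentiful at one day. If you move coverslips promptly from warm medium into fixative, membranes stop moving within minutes, and GFP stays fluorescent through your 20-minute fixation.

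Your plan should work as it stands. Fix all coverslips at the same interval, keep exposures below saturation, and include a GFP(S1-10)-only coverslip if convenient. Segment nuclei with DAPI and outline cells using transmitted light or a cell stain. Subtract the mock background, then divide the summed green intensity in a predefined shell, say 3 µm out from the nuclear edge, by total cytoplasmic green. Compare this with the shell's share of cytoplasmic volume, plot it against total brightness, and score rounded cells separately. Expect perinuclear enrichment with some scattered puncta, and read it as the distribution of tagged 3A.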